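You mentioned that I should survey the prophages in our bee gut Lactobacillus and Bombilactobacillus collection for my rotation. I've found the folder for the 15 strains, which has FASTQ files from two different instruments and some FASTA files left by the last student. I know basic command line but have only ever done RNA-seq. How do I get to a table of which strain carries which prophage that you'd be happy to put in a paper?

Start from the reads, since we can't vouch for those FASTAs. Match files to strains and identify the instruments from headers and read lengths. For Illumina alone, use fastp and Shovill. With long reads, use Flye and polish with any Illumina data. Check assemblies with CheckM2 and GTDB-Tk.

Run geNomad, assess completeness with CheckV, and annotate with Pharokka. Inspect each candidate for integrase, terminase, structural genes and host flanks. Cluster at 95% identity over 85% of the length to define shared prophages, then map reads back to confirm absences, because prophages often split across contigs.

Give me one row per prophage, with strain, cluster, coordinates, length and completeness, plus a presence/absence matrix and software versions. Call them predicted until we've shown induction. Try one strain first and bring me the result.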